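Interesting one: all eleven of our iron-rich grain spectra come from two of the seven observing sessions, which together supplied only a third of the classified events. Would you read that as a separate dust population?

Not yet, although the clustering looks real. For independent events, the chance is roughly one in ten thousand, even allowing for picking the two sessions afterwards.

First I would check whether those sessions favoured seeing iron. Faster impacts bring out iron lines, while gain, trigger or calibration changes alter what gets classified. Compare sessions at matched speed and signal strength, and search the other five sessions' unassigned spectra. Also confirm iron through its 54 u isotope in the stacked spectra, since 56 u has other contributors.

If it holds up, compare pointing, location and arrival times. A tight burst suggests a single stream or fragmentation event, while recurrence at the same geometry would make a good case for a population. Until then, call it a candidate.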